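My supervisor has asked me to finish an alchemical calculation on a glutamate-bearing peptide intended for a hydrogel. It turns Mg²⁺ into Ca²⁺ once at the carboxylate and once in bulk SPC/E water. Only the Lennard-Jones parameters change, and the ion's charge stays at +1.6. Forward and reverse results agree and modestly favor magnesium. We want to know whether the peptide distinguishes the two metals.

That +1.6 means both endpoints use a factor of 0.8. Magnesium tolerates this, but calcium can end up underbound to carboxylate by roughly 3 kJ/mol. Free energy depends on the endpoints, so agreement between directions can't reveal the problem. Nor will the water leg cancel it, since no carboxylate is bound there.

I need to anchor each endpoint separately. I'll calculate standard acetate binding free energies, trying 0.80 for Mg²⁺ and 0.85 for Ca²⁺, and adjust whichever misses its experimental range. Those starting values pair +1.6 with −0.80 and +1.7 with −0.85. My transformation must therefore change the partner's charges too, with counterions keeping the box neutral. The unbound leg needs the same change on the free peptide to close the cycle.

Then I'll run the swap for both acetate and the peptide and show them together. I'll call the peptide selective only if it clearly outdoes acetate. Support for 0.85 is thin beyond acetate itself, so I'll list a leftover kilojoule or two as undecided.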